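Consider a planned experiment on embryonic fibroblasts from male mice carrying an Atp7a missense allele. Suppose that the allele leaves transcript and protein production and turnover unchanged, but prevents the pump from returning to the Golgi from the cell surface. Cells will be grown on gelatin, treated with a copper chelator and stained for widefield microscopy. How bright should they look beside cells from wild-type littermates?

The prediction turns on whether the instrument responds to quantity alone. Where a signal also relies on some later event, a defect in that event imitates a shortage of the thing measured. Fungal geneticists meet this when they count colonies to estimate cell fusion. Certain mutants fuse normally but leave few colonies, probably because they fail to grow afterwards.

In these fibroblasts, making the pump is the counterpart of fusion, and returning it to one small compartment is the counterpart of growth. The same number of molecules spread over a much larger area gives less light at each point. The mutant should therefore look fainter, perhaps no brighter than background, and an observer could wrongly infer that its protein had been destroyed.

In human fibroblasts, dispersed endogenous ATP7A can indeed look like a null despite normal abundance. A blank missense line with normal RNA should thus raise the question of Golgi localisation before that of degradation. Whether the mouse signal vanishes entirely must be tested. Prepare lysates from parallel dishes, and compare equal amounts of mutant, wild-type and Atp7a-deleted protein by Western blot. Under the stated supposition, the mutant band should match wild type, however empty the images appear.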